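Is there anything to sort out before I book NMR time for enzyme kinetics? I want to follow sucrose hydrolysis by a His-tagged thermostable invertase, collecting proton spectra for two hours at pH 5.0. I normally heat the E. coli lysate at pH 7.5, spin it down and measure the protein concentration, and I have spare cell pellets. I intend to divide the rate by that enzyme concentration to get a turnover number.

**Best answer:** Check how much enzyme stays dissolved at pH 5.0. Preparations that survive neutral heating can largely precipitate in acid, which would make your turnover number too low.

I would bind unheated, clarified lysate to nickel resin, wash with neutral buffer, elute with imidazole at pH 7.4 and desalt at that pH. Acidify only when mixing the NMR sample.

The evidence is sparse and concerns another enzyme, so hold a mock sample at your final pH, concentration and temperature for two hours. Spin it, compare pellet and supernatant by SDS-PAGE, and confirm sucrose hydrolysis. Heated material is fine if it passes too.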